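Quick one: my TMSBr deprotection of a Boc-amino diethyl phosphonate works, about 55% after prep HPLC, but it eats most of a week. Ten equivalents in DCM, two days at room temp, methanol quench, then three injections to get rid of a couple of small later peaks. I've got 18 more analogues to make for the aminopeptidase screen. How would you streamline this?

I'd warm the reaction and replace the HPLC with a precipitation, which should get a parallel batch through in about two days. First check those later peaks by LC-MS. Monoester (+28) and diester (+56) are likeliest and mean incomplete cleavage, while +100 is surviving Boc. The ethyl bromide released can also alkylate the amine, even at room temperature. That gives +28 too, but it won't respond to more TMSBr, and its methylene is near 3.2 ppm rather than 3.9.

Dry each substrate by evaporating from toluene, then use 6 to 8 equivalents of fresh TMSBr in dry acetonitrile at 0.2 to 0.3 M and 45 to 50 °C under nitrogen. Expect roughly 3 to 6 hours, and follow quenched aliquots until the monoester is gone. Avoid prolonged heating in sealed vials, which encourages alkylation. If you find N-ethyl product, stay at room temperature and include 3 to 4 equivalents each of thiol (as 3-mercaptopropyl silica) and triethylamine from the start to trap the ethyl bromide. Filter afterwards, wash the silica with aqueous methanol, and check the final solid for triethylammonium salts.

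Evaporate before quenching and chase with toluene to limit the HBr formed. Stir in 9:1 methanol and water for an hour, then concentrate. If Boc remains, give it an hour in 4 M HCl in dioxane and strip again. Dissolve the salt in minimal ethanol and add about 10 equivalents of propylene oxide in the hood (it's a volatile carcinogen). This scavenges the acid, and the zwitterion usually precipitates within a couple of hours. Chill, centrifuge, wash with cold ethanol and ether, and dry.

For analogues that stay soluble or oil out, load onto Dowex 50 in the acid form, wash with water and elute with dilute ammonia. Keep the washes, as some aminophosphonic acids elute in water. A C18 cartridge suits greasy analogues better, leaving prep HPLC for the few that miss 95%. Robust substrates can also simply be refluxed overnight in 6 M HCl, while sensitive ones are better kept with TMSBr at room temperature.

Pilot this on your known compound, then run two batches of nine. Use quantitative NMR to set the screening stock concentrations, because variable water and salt content can distort your potency ranking.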